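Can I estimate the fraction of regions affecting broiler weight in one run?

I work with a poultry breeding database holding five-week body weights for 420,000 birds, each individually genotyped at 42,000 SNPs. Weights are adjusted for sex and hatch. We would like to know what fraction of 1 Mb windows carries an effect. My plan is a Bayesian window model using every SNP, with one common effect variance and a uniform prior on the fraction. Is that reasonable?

Databases like yours build up when a breeder weighs and genotypes selection candidates on a routine chip, generation after generation. The records accumulate while the marker count stays put, and you now have ten birds per SNP. Your plan suits those data.

Direct estimation becomes hazardous when SNPs vastly outnumber records, as with a few thousand animals on a very dense array. Windows can then apparently earn inclusion by fitting noise, pushing the fraction toward one. That calls for estimating it on an evenly thinned panel and fixing it afterwards. Your imbalance runs the other way, so there is no reason to add that stage.

Use all 42,000 SNPs. At each iteration, draw the fraction from Beta(1 + w, 1 + W − w), where w of the W windows are included. Keep the common variance, since separate window variances would blur the distinction between an excluded window and one with negligible effects. Run chains from well-separated values, such as 0.04 and 0.4, check mixing as usual, and report the posterior mean with its credible interval.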